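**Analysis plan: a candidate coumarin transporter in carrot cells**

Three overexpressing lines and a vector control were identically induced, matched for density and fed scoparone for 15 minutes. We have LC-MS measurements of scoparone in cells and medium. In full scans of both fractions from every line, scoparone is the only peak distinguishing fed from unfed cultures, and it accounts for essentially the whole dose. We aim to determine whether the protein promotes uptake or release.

We will calculate the share of scoparone retained in each incubation as C/(C + M), where C and M are the moles of the parent compound in cells and medium, and compare each line with the vector control.

Parent measurements can mislead when cells quickly turn a substrate into stored glycosides. An exporter may then shrink the hidden store while the free compound rises, giving the appearance of uptake. Here, feeding produces no derivative peaks and the dose is recovered unchanged, so there is no appreciable hidden store. The existing measurements are sufficient, and we will proceed without hydrolysis or conjugate assays.

Concentrations will be multiplied by the corresponding extract or medium volumes to obtain amounts. More scoparone in the cells with less in the medium will be read as net import. Less in the cells with more in the medium will be read as net export. We will report each line's difference from the control with a confidence interval, treating separate cultures as replicates, and leave direction unassigned if there is no clear difference.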